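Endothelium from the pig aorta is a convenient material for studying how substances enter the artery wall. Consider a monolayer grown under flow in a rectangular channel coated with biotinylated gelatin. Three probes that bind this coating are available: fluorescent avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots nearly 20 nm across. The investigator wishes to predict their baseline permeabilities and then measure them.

Most people begin by ordering the probes by size, with the dots slowest. That can underestimate the dots' apparent permeability tenfold or more, because size ranks only probes that share a pathway. The proteins are sieved at junctions, while the dots seem to cross the much broader cell bodies. Expect the dots to exceed avidin roughly fourfold, and avidin to exceed the larger protein. The evidence covers only one cell type and one coating, so test the prediction in the pig cells.

First establish, without cells, that fluorescence is linear and binding capacity ample. Perfuse each probe at 0.1 µM in 1% albumin and record the luminal signal, I₀. Every two minutes for twenty minutes, flush briefly and measure the captured signal, I, in the same segment. For width a and height b, P = (dI/dt) × ab/[2(a+b)] / I₀.

Finish with 10 nM platelet-activating factor to bring out faint protein deposits, and superimpose the cell outlines. Border lines and corner spots mark junctional passage, while a diffuse deposit suggests passage through cells. Since retained dots also look diffuse, confirm capture with a biotin-free control.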